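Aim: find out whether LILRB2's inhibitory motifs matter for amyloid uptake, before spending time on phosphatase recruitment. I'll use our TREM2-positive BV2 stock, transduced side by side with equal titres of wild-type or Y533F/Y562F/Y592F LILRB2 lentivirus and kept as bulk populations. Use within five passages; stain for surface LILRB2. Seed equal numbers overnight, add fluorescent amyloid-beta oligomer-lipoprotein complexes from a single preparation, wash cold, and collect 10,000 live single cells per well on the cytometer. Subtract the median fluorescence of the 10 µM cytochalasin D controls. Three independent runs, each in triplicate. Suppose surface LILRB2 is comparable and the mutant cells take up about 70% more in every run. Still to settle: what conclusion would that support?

Let's ask what else could give us 70% when surface LILRB2 is matched. TREM2 promotes uptake of these complexes, so could the mutant line simply have more? If uptake scaled proportionally, we would need roughly 1.7 times as much. Two single clones might differ that widely, but our bulk populations come from one stock and probably average over thousands of founders. With equal titres and at most five passages, a chance difference that large is unlikely. A TREM2 change caused by the mutations would itself be an effect of the motifs.

Could something saturate or run out? If the cells filled up or depleted the complexes, the faster line would level off first. That would shrink the gap, so it cannot explain our increase.

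What about surface binding? Cytochalasin D at 10 µM suppresses actin-dependent uptake within minutes while largely sparing binding, so we subtract that component. The two receptors also have identical extracellular domains.

We can therefore conclude that LILRB2's inhibitory-motif tyrosines restrain actin-dependent uptake of these complexes in BV2 cells, with wild-type uptake about 40% below the mutant's. We haven't identified which tyrosine matters or which phosphatase is involved, so testing phosphatase recruitment is a justified next step.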